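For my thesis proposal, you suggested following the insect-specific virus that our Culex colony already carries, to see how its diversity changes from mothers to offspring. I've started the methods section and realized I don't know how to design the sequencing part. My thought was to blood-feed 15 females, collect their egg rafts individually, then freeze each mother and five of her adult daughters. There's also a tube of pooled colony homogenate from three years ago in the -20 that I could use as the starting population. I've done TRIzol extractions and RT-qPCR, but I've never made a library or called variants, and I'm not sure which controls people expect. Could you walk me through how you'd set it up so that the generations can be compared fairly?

Your family design works, but use the mothers as the starting population. The old homogenate is pooled, many generations removed and probably degraded, so it's only good for a historical consensus.

First, test about 20 colony adults by RT-qPCR to learn prevalence and load, and sequence a strong positive as your reference. Then I'd proceed like this:

- Feed 25 to 30 females to get 15 families, since some won't lay or be infected. Rear rafts separately at equal density.
- Freeze mothers at -80°C after laying, and daughters at a fixed age. Ideally, let daughters feed and lay too, so age and blood feeding aren't confounded with generation.
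- Extract individuals with TRIzol, treat with DNase and quantify the virus. Aim for equal inputs of at least 10,000 copies, since low input distorts frequencies. Record negative daughters for your transmission rate.
- Have a core make stranded libraries with mosquito-compatible rRNA depletion and unique dual indexes. Request paired 150-base reads and about 1,000-fold deduplicated viral coverage, mixing generations within batches.
- Trim with fastp, map with BWA-MEM and call variants with iVar or LoFreq, starting at a 3% threshold.

People will expect extraction blanks, a no-RT control (mosquitoes can carry viral DNA copies), and a clonal transcript to measure background error. Make duplicate libraries from separate reverse transcriptions for all mothers and some daughters, and use their agreement to finalize the threshold.

Compare nucleotide diversity at positions well covered in both generations, and estimate the transmission bottleneck with a beta-binomial model. Include family as a random effect in the diversity comparison, because sisters aren't independent.

Pilot two families before committing to all 90 mosquitoes. If viral reads are too scarce, switch to tiled amplicons run in duplicate. If money is short, sequence three daughters each before dropping families.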